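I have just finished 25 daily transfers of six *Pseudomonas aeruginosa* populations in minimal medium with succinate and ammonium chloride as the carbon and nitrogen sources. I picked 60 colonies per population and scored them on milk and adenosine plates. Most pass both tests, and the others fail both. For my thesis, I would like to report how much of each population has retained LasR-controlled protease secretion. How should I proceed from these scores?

Your cells were fed succinate and ammonium, which they take up without digesting any protein outside the cell. That means you can read your plates in the ordinary way.

Halos overstate cooperation when populations live on a protein such as casein. Growth there requires a shared aminopeptidase as well as the endoprotease that clears milk, so rpoS mutants can show normal halos while exploiting their neighbors. Your medium gives that aminopeptidase no part in feeding the culture. Even if an rpoS mutant has arisen, it has no shared protein digestion to exploit, and its halo still correctly reports the secretion you are asking about.

Check that the ancestor passed both tests and a lasR control failed both. For each population, divide the number of double positives by 60 and attach a binomial confidence interval. Show all six values, treating populations as your independent replicates. Describe the double negatives as having a LasR-deficient phenotype, and sequence lasR in a few if you want to name the mutations. You need no additional screening medium.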